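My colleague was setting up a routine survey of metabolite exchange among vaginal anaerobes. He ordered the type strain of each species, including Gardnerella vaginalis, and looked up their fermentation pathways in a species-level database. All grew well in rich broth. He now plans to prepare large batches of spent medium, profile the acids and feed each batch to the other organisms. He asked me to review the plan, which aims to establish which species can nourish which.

The change that matters most is to verify each donor's pathways before making those batches. A type strain anchors a name and may have lost functions common in its species. His G. vaginalis strain, ATCC 14018, has a premature stop codon in the pyruvate formate-lyase gene and releases no detectable formate. UPII 315-A and other Gardnerella release it, and an Eggerthella-like anaerobe consumes it. He would miss that link, and neither healthy growth nor his database would warn him.

I recommend this sequence.

1. Write down the enzymes for each product: pyruvate formate-lyase and its activator for formate, lactate dehydrogenase for lactate, and phosphate acetyltransferase and acetate kinase for acetate.
2. Establish what is typical across each species' genomes, then examine each candidate's own genes for early stops, frameshifts and truncations. A database may count a damaged gene, or one found in a single isolate.
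3. Choose correctly identified strains with intact pathways and measured secretion. Type status only settles ties. UPII 315-A is a sensible replacement here.
4. Confirm products in three anaerobic cultures after about 48 hours, subtracting matched sterile broth.
5. If formate is low, try roughly 10 and 100 mM pyruvate, watching for growth inhibition. Check its source with 1 mM sodium hypophosphite, which should remove most lyase-derived formate while only modestly reducing growth.
6. Scale up, and include recipients encoding formate dehydrogenase, since many vaginal isolates leave formate untouched. Compare formate and pH in inoculated and mock-inoculated sterile spent medium, giving slow growers about five days.
7. Test growth benefit separately through viable counts with and without 20 mM formate.

The stop codon is the probable cause of the defect, but that is unproven, and its effects on other acids are unsettled. He should measure additional isolates before claiming species-wide yields, and avoid treating broth concentrations as those in the host.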